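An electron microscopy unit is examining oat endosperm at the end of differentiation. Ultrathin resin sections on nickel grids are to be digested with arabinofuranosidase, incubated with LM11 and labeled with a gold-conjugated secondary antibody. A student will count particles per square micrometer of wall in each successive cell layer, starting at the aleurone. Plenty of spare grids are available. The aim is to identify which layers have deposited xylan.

**1. Would a wall without gold particles be a wall without xylan?**

It might contain plenty. Gold, like fluorescence, marks only sites that the primary antibody can bind. At this stage, expect the three to four layers just inside the aleurone to be almost unlabeled after arabinofuranosidase, although they bind LM11 strongly after NaOH. Acetylation is the likely obstacle, because it survives the enzyme and is removed by base. Higher magnification cannot overcome it.

**2. How should the grids be prepared?**

The essential change is to add an alkali series and use it for the distribution map.

- Float grids on 2 M urea for 30 minutes to swell the walls, then wash thoroughly on PBS drops.
- Transfer one set to NaOH, initially 0.1 M for 30–60 minutes at room temperature. Ultrathin sections are fragile, so vary time and concentration and keep the mildest combination at which counts plateau and sections survive.
- Put adjacent sections on arabinofuranosidase or plain buffer. An optional lichenase set tests for obstruction by mixed-linkage glucan.
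- Wash on PBS until neutral, for example with three five-minute changes.
- Block on 1% BSA in PBS for 30 minutes.
- Apply LM11 in that blocker for at least one hour at room temperature, continuing overnight at 4 °C.
- Wash, apply the gold conjugate, rinse and image under matching conditions.

Include two alkali-treated controls, one digested with xylanase and one given antibody preincubated with wheat arabinoxylan. Both should fall to background.

**3. What can the counts establish?**

They show where xylan is accessible after each treatment, but do not measure its amount. Compare them layer by layer, because a gain in the aleurone can hide a failure beneath it. An increase does not prove acetylation, as NaOH also loosens walls and cleaves ferulate esters. The expected pattern comes from qualitative imaging, so confirm it on pilot grids before counting the full set.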